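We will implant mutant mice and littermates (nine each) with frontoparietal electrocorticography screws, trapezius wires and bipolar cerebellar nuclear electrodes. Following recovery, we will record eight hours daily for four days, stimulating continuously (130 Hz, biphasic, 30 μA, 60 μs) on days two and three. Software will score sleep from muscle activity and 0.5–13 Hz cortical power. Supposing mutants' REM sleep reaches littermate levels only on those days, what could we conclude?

The scorer responds to voltages, calling REM when muscle activity is low and cortical power shows theta with little delta. If stimulation did nothing to sleep, a false rescue would require it to create that combination in epochs that were really wake or non-REM sleep.

Electrical pickup is the obvious candidate, since it would appear on exactly the stimulation days. However, 130 Hz lies tenfold above the cortical scoring band, and brief, biphasic 30 μA pulses between closely spaced contacts give a small, local field. Saturation or aliasing could put energy into the band, but both are unlikely to be substantial with ordinary filtering and sampling. Pickup on the trapezius wires is more plausible because muscle recordings include higher frequencies. Yet it would add apparent tone, pushing REM towards a wake score and hiding a rescue. A false increase would need enough theta-band contamination to reclassify sleep while leaving the muscle channel quiet, and would have to land near littermate levels. That is unlikely, and a steady artefact would be evident as narrow spectral lines persisting across all states.

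A second possibility is that the mutants have REM with excess muscle activity, which is scored as wake until stimulation relaxes them. To explain the whole effect, most of the missing REM would have to be present already without atonia. Nothing given indicates that, and even then stimulation would be restoring a defining feature of normal REM.

The supported conclusion is that cerebellar nuclear stimulation acutely and reversibly restores the mutants' REM sleep to littermate levels during the recorded hours. The deficit's return on day four argues against habituation or continued surgical recovery, and shows no lasting benefit. The result does not establish that the deficit originates in the cerebellum, or whether stimulation acts directly on sleep circuits or indirectly, for example by easing motor disturbance.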